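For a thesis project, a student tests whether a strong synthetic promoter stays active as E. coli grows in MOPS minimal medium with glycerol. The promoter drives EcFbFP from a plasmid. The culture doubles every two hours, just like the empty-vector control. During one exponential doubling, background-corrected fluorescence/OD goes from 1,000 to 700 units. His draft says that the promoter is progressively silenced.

**1. What do these numbers establish?**

With c as corrected fluorescence/OD, the slope of ln(c) is s = ln(0.7)/2, or −0.18 per hour. The growth rate is μ = ln(2)/2, or 0.35 per hour. Net production, c(μ + s), is about 0.17c per hour. Fluorescence is still accumulating, but too slowly to offset dilution.

**2. Given the healthy growth, is silencing a safe conclusion?**

No. Abundant EcFbFP can drift downward in glycerol minimal medium despite normal growth and a constant promoter. Degradation plays a part, and flavin shortage is an unproven possibility. How widely this occurs is uncertain, so he must test his strain.

**3. What would settle the matter?**

He should switch to iLOV and grow it aerobically beside a GFP version with the same promoter, vector, host and medium, then compare exponential-phase slopes. Silencing is credible only if GFP falls too. Any disagreement calls for Western blots of equal biomass at three times in that phase. Declining protein suggests degradation or reduced synthesis, while constant but dimmer protein suggests incomplete flavin loading.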